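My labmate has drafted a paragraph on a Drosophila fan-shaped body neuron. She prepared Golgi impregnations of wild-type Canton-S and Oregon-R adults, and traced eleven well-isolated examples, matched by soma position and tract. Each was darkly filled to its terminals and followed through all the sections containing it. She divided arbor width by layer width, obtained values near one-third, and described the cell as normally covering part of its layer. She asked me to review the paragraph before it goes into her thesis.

Her reading is sound. Recurring partial arbors need extra validation when they all come from one driver line, since the line itself may have shortened them, and neither strong labeling nor more brains would reveal that. Her flies carry no driver, however, and Golgi staining is applied to fixed tissue, after growth is over. That source of error is absent, so she has no need for a second driver or a parallel full-coverage model. She has already checked that the fills are complete. I would approve the paragraph, with the cell count and spread of widths included as usual.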